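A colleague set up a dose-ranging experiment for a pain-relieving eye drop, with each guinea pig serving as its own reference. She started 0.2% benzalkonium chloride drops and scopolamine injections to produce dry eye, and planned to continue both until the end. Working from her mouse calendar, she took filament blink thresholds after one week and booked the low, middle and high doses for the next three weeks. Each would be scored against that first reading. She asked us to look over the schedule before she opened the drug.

Inducing for a week and then measuring change from baseline is common practice, but here the baseline moves by itself. Around day 10, these corneas are injured, sometimes ulcerated, and nearly numb. By day 21, on identical dosing, the ulcers have mostly healed and the eyes are hypersensitive. Her rising doses would coincide with that reversal, so a useful drug could appear to cause pain.

She should hold the drug, maintain veterinary monitoring with humane endpoints, and repeat the baseline on day 21. Animals qualify when edema and ulcers have largely cleared, staining and low tear production remain, and they blink at longer filaments than saline controls, which she needs to add. She should then randomize them to parallel dose groups or vehicle for days 22 through 35, with both inducing agents continuing. The vehicle group matters because sensitivity tends to climb even after day 21.

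This timing rests on limited evidence from one laboratory, so her own slit-lamp and threshold findings should confirm that the animals are ready.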